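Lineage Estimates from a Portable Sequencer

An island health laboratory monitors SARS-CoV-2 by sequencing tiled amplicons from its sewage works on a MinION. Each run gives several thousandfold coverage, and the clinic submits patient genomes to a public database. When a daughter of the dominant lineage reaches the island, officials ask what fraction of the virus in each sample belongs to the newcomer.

The answer depends on the references used to explain the reads. Conventional deconvolution allows each lineage a single barcode. Real members carry further mutations, sometimes those of a close relative, and the model compensates by transferring abundance or reporting absent lineages. Since the fault lies in the references, it persists on any instrument, survives extra sequencing and escapes bootstrap intervals.

The remedy is to postpone lineage labels until individual genomes have been fitted. WEPP takes reads, primer positions, a reference and the full mutation-annotated tree for the period. After masking bases below Phred 20, it places reads by parsimony and chooses candidate haplotypes. It then finds proportions minimizing the depth-weighted absolute error in allele frequencies. The analyst totals these into nonoverlapping parent and daughter groups, combining the groups if indistinguishable haplotypes span them.

Evidence for nanopore data is thin, and a benefit on real wastewater is not established. The laboratory should simulate known mixtures of actual genomes with realistic read errors, and compare field estimates with clinic proportions, allowing roughly a week's lag.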